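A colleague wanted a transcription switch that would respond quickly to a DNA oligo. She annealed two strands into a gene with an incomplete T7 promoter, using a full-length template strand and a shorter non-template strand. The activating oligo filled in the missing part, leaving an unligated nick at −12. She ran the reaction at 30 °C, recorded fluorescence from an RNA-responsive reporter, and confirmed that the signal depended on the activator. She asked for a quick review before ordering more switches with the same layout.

The switch works, but she should move the nick to the template strand before ordering more. Protecting the strand that the polymerase reads seems sensible. At −12, however, a template nick performs close to an intact promoter, whereas her non-template nick can be expected to roughly double the response time. Checking only that the switch turns on cannot reveal this.

She should make one continuous non-template strand containing an upstream docking arm, the whole promoter and the transcribed region. The template strand should cover the transcribed region and the promoter through −12, where its 3′ end lies. The activator, added at least equimolar to the gene, then pairs with the arm and supplies the remaining template bases.

The twofold figure rests on indirect measurements of few constructs, so she should run both layouts beside intact and activator-free controls, with one transcript and one enzyme batch. She should compare onset delays and half-response times, since saturated endpoints hide rate differences. Her original layout is worth keeping for any gene she wants to delay.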